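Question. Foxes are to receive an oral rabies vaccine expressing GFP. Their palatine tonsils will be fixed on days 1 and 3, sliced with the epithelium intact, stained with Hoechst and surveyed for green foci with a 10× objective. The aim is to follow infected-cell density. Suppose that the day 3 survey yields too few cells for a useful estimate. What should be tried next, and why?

Model answer. The survey recognises both new and old infections through a single indirect signal. A low count can therefore mean either that the objects are scarce or that they have stopped signalling. Cutting more slices helps with scarcity, but if the signal weakens with age, a larger sample misses the same proportion.

Which marker lasts has to be learned by observation. In fox tonsils, limited qualitative evidence shows that GFP matches viral nucleoprotein (N) on day 1, whereas by days 2 and 3 some cells rich in N have no detectable fluorescence from the reporter. Probably N collects in durable inclusions while GFP is lost sooner. The survey thus selectively undercounts day 3, and could suggest clearance that has not occurred.

The next step is to stain slices from both days for N and make that the definition of infection. Use a red or far-red secondary, and locate foci in tiled overviews of the N channel, since searching for green would restore the bias. Set the threshold with unvaccinated tissue and secondary-only controls. Count every nucleated cell with cytoplasmic N above it, noting GFP only afterward. Finally, divide the sum of double-positive and N-only cells by the whole volume surveyed, including regions without foci.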